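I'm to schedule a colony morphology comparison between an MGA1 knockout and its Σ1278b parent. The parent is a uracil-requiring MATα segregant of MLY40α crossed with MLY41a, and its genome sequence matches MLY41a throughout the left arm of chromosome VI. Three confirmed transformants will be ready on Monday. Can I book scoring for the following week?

The timetable rests on an inherited background being sound. A silent fault in a parent can magnify a new deletion, and untangling the two would add weeks of crosses. In this family, that takes the RIM15 stop from MLY40α, which barely shows alone but strongly enhances loss of MGA1 or TPK2.

RIM15 lies on the left arm of chromosome VI, however, so the sequence already shows that my parent has MLY41a's intact copy. Being MATα makes colonies slightly plainer, but applies equally to parent and knockout.

I'll book it. All three transformants go beside their parent on yeast extract and peptone agar with 0.5% glucose on Tuesday, for blind scoring six days later.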